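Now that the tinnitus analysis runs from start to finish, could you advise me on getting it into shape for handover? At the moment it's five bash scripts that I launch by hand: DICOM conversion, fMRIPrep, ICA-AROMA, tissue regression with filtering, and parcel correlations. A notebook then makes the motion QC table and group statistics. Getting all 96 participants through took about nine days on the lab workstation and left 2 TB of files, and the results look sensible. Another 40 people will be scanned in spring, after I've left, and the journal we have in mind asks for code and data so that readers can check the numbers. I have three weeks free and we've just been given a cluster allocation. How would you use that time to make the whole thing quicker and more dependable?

I'd wrap the existing scripts in Snakemake and run participants in parallel on the cluster, keeping the analysis unchanged so the next 40 are comparable. Slurm job arrays are fine if your successor only knows bash.

1. In week one, commit everything to Git and save the current results as your reference. Put the exact software versions in Apptainer containers, move paths, settings and random seeds into one configuration file, and make the notebook run unattended. Match participants by ID and stop on missing data.
2. In week two, test five participants, starting with 8 cores, 32 GB and 24 hours each. Download TemplateFlow files beforehand, since compute nodes may lack internet access. Then rerun all 96, probably a day or two if queues allow, and compare matrices and statistics. Expect some differences, since parts of fMRIPrep are stochastic and AROMA's random ICA start can shift even group results. A fixed seed only reproduces one draw, so repeat everything from AROMA onward about ten times with different seeds, checking that the components differ. Report the mean and range of your motion QC and group statistics, and use that spread to judge agreement with your reference.
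3. In week three, have your successor take someone from DICOM to results using only your README, and fix wherever they stumble. Include the scan protocol and exclusion rules.

For the journal, archive the code with a DOI, plus each run's seeds and matrices and de-identified covariates, so readers can check the numbers on a laptop. Share defaced BIDS images on OpenNeuro if consent permits.

Much of the 2 TB is probably fMRIPrep working files, which can go once the rerun agrees. Back up the raw data and original AROMA components and labels, and make sure the allocation, storage and repository outlive your account.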